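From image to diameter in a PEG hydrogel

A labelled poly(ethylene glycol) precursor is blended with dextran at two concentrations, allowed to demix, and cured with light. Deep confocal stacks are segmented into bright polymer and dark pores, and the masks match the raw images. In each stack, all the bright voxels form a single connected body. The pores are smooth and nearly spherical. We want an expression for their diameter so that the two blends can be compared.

Demixing leaves a pore of diameter D bounded by polymer. A point at radius r lies D/2 − r from that boundary. This distance peaks at the centre, giving D = 2 × maximum distance.

Had coarsening marooned a polymer droplet of diameter d at the centre, the peak would move midway between droplet and wall, and the formula would return only (D − d)/2.

Such a droplet would be a separate bright body, and these stacks have none. The first expression therefore holds. Apply it to each pore in the unaltered, calibrated masks.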